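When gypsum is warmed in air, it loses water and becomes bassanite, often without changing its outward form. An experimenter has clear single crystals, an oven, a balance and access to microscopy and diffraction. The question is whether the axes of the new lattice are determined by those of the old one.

Start with the water balance. Gypsum gives up 1.5 waters per formula unit, so complete conversion removes 1.5 × 18.02/172.17, or 15.7%, of its mass. Hence the converted fraction equals percentage loss divided by 15.7.

That water must reach a surface. Where it does so readily, the solid can rearrange while retaining its orientation. Where it accumulates, it probably dissolves gypsum, and bassanite precipitates in arbitrary directions. Ventilation removes only water that has already emerged.

A penetrating X-ray beam sums both regions by volume. At just 1–2 mm, the interior already dominates, giving continuous rings even though the surface needles line up. Thus neither rings nor needles settle the question.

It follows that the escape path must be shortened before the reaction. Grind gypsum through a 35 µm sieve, then hold it at 130 °C for an hour. Examine individual grains by electron diffraction, working quickly to limit further dehydration. A single bassanite spot pattern across a porous, formerly single-crystal grain supports inheritance. Deriving the exact axial relationship additionally requires indexing the parent.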